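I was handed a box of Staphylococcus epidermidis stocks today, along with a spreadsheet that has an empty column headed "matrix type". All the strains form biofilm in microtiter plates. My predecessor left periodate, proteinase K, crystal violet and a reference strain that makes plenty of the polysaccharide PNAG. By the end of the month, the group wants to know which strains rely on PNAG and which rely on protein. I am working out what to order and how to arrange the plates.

What would I write for a strain that resisted periodate and came off with protease? "Protein" is tempting, but I couldn't defend it. Periodate can leave a PNAG-dependent film standing, probably because it opens rings without cutting the backbone. Clearing my reference wouldn't guarantee that it clears other strains, and a film that needs protein may need PNAG too. So my essential purchase is dispersin B, which cleaves PNAG. I'll order anti-PNAG antibody as well.

First I'll grow everything under identical conditions, including known PNAG-dependent and PNAG-independent strains, and wash the wells. One set gets dispersin B at 20 µg/ml for 30 minutes at 30°C. Another gets proteinase K at 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C. Each needs matching buffer wells.

Labs disagree about periodate, and some find no resistance, so I should check it here. A third set gets 10 mM sodium metaperiodate in 50 mM acetate, pH 4.5, for two hours at 37°C, beside acetate alone.

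Then I'll stain, subtract blanks and calculate 100 × (1 − treated/control), weighing removal against my replicates and references. Films that start near background can't be scored.

Having the ica genes doesn't prove production, so I'll boil equal amounts of cells in 0.5 M EDTA for five minutes, digest the supernatants with proteinase K, and dot blot for PNAG.

Finally I'll fill in the column. If dispersin B is the only enzyme that works, I'll enter PNAG-dependent, and if both work, mixed. Protease alone with a negative blot means protein-dependent and PNAG-independent. With a positive blot, PNAG is present but its structural role is unshown. Periodate removal with negative dispersin B and blot results suggests another carbohydrate. No response stays unresolved. Any blot-positive strain that resists periodate but detaches with dispersin B tells me periodate misses PNAG in my hands.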